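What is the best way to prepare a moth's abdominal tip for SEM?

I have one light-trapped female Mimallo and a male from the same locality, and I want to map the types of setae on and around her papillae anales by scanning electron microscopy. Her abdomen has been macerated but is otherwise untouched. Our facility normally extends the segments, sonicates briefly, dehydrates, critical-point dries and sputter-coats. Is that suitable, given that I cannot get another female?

Take her to a light microscope first, and photograph the tip while it is still withdrawn. Mimallonid females may have pouches beside the papillae containing unattached setae that seem to come from the male. Extending the segments can push most of these out, and sonication is likely to remove more. Your micrographs could show nearly bare pouches that were originally packed, and you might map the stragglers as her own setae.

I would work in this order:

1. Inspect the male's valve bases, membranous pockets and any storage fluid for thick, easily shed setae. Photograph them with little handling. Give each sex its own dishes, tools and stubs.
2. Lower the female into clean water or dilute ethanol. Without squeezing, brushing or flushing, make publication-quality focus stacks of the ventral and dorsal sides. Pick off only obstructing scales.
3. Write down where each pouch lies and how full it is, stating your convention for left and right.
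4. While she is soft, coax the segments rearward with a brush, watching continuously. Collect anything that escapes into a labeled vial for that side.
5. Take the same views again and compare them with the originals. Publish both sets if anything changed.
6. Clean gently by hand, sparing sacs attached to the apophyses, and finish your light micrographs before drying and coating. Skip the sonicator if you found pouches.
7. Mount a few recovered setae separately and keep the rest in glycerol. Compare their length, thickness and shape with his and hers. Examine both pouch walls for sockets, which would suggest that setae grew there, and judge symmetry independently of filling.

These are precautions drawn from a single female, so nobody knows how often the loss occurs. A match would point to transfer during mating, but would not establish function, number of matings or that your two moths are one species. If inspection and slow extension reveal neither pouches nor lodged material, carry on with the facility's routine.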